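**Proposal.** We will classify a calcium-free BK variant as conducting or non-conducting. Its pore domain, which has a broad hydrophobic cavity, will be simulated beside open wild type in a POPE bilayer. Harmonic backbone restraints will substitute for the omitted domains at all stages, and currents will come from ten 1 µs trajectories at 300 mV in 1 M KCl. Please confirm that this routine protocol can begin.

**Review.** The protocol prescribes the geometry whose behaviour it sets out to test. A support added to preserve a structure also blocks its real adjustments, so the output tends to repeat the starting assumption.

Calcium-free BK loses cavity water when its inner helices shift inward. Held apart, they enclose a wet, conducting pathway. Your variant could thus be classified as conducting even if it would shut unaided.

Please measure current without backbone restraints, since they bias the verdict toward open. For both proteins, limit them to about 50 ns of initial filling. Add at least 200 ns fully released at zero voltage, extending until hydration and helix separation plateau, and leave the ten trajectories unrestrained. Verify that any contraction is modest, reproducible, missing from the open control and harmless to the tetramer. Assign "non-conducting" only where hydration and current both drop well below that control.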